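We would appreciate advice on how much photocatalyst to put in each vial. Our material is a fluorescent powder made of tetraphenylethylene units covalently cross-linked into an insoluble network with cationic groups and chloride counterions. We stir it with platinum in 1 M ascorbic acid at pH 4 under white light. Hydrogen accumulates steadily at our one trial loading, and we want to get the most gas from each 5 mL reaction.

Counterion choice becomes critical when separate, flexible dye cations must gather into particles to be active. Molar ascorbate can dissolve those particles, and added iodide is then needed to form them. Your emitters are held in a covalent network, which exchanging chloride for ascorbate cannot take apart. An ordinary loading series in your existing medium is the right experiment.

Try a quarter, a half, one, two and four times your current powder mass, with three vials at each level. Keep the ratio of platinum to powder constant. Disperse every sample in the same way, purge for the same time, and fix the stirring speed, temperature and distance from the lamp. Include a dark control and a vial without powder.

Take several headspace samples and calculate each rate from the linear region. Expect total output to rise and then flatten as the suspension absorbs most of the light, possibly falling when scattering becomes severe. Choose the smallest mass on that plateau. Report the rate per vial as well as per gram, because the latter favours very dilute suspensions.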